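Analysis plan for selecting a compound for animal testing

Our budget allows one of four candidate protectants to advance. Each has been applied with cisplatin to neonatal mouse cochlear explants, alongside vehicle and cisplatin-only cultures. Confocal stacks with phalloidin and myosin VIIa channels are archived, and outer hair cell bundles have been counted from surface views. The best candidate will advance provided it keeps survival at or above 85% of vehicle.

Selection will wait until the stacks have been rescored for cell bodies. Cisplatin can destroy a hair cell's body while its bundle stays at the surface. The resulting overcount is typically several percent, enough to carry a borderline compound past our threshold. It could also reorder close candidates, since we cannot assume that all leave equal numbers of remnants.

Scorers will step down through each stack and accept a cell as intact only if its bundle joins a myosin VIIa-positive body. Projections will not be used, because they can lend an orphaned bundle its neighbor's body. Bodies lacking bundles may be alive and will be listed separately.

For each matched cochlear region, the decision value will be 100 × mean candidate intact count / mean vehicle intact count. Both the ranking and the 85% cutoff will use this value. No flat deduction will replace rescoring, as the frequency of remnants is only loosely known. Passing will justify animal testing, but it will not establish that the preserved cells function.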